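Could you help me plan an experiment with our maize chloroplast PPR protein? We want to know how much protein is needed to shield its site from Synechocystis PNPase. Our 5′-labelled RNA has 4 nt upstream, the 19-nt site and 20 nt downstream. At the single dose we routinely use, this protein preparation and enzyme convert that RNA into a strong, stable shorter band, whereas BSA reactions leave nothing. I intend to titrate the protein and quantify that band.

Your design is suitable. A downstream tail causes trouble when PNPase loads on it and digests through a bound site, apparently displacing the protein. For an untested protein, that is a reason to start with an RNA ending 0–1 nt after the site. Your stable, protein-dependent shorter band shows that this protein already stops this enzyme on this tailed RNA, so keep the substrate.

1. Prepare a twofold dilution series from your routine protein dose, adding one higher dose and a zero. Keep the amount of storage buffer constant.
2. Preincubate each dose with the same trace amount of RNA. Use your established conditions, or start with 15 µL for 20 minutes on ice.
3. Digest every sample identically. A reasonable starting point is 0.2 µg PNPase for 30 minutes at 25°C, with 2 mM each of magnesium and phosphate.
4. Include untreated RNA, a protein-only lane to account for contaminating nucleases, and BSA with PNPase. Also test a nonbinding RNA of similar length and composition at the highest dose.
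5. Stop the reactions and resolve them on a denaturing gel with size markers. Keep the exposure below saturation.
6. Divide the shorter band's background-corrected signal by the full-length signal in the protein-only lane. Each molecule carries one end label, so no length correction is needed. Record any undigested RNA separately.
7. Plot that fraction against protein concentration, repeat independently, and read off where protection approaches its plateau. That dose applies to these assay conditions.

Evidence on which proteins stop PNPase is limited and differs among labs, so confirm that your routine dose reproduces the band in each series. The curve will describe protection in vitro, while a stabilizing role in chloroplasts would need separate evidence.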